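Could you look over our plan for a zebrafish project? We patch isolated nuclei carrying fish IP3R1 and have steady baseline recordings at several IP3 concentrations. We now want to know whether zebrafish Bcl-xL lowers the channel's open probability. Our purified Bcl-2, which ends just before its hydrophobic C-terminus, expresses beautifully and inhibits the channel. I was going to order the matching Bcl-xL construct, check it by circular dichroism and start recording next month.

Order the full-length gene as your main construct. Purified Bcl-2 can inhibit IP3R1 without its membrane anchor, but human Bcl-xL appears to need its own, so copying the design risks a false negative. That evidence is limited and may not extend to fish, so make the short version for comparison.

1. Put the His6 tag at the N-terminus, leaving the anchor free.
2. Measure the purified protein's intact mass. Bacteria can clip the tail, and the product still binds nickel and can look normal on a gel.
3. Titrate about 8–500 nM against dye-loaded liposomes with 100 nM Bax and 20 nM cBid, normalizing to release without Bcl-xL. Good human protein protects at tens of nanomolar. Circular dichroism cannot replace this step, because anchorless protein folds well even when it does nothing at these doses.
4. At submaximal IP3, compare 0.1, 0.3 and 1 µM of each form with vehicle, using your Bcl-2 as the positive control.

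If only the full-length form inhibits, the fish protein needs its anchor in your assay.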